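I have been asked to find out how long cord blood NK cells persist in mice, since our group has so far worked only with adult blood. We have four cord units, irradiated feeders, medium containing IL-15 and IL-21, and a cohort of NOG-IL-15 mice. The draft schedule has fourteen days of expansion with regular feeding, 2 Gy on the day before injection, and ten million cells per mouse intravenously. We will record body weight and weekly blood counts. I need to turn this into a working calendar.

The end of the culture needs the most thought. My instinct is to feed cytokines to the last day, because NK cells depend on them. But they would then enter the mice activated and releasing interferon-gamma, and the animals could lose weight within 24–48 hours. This usually passes, but irradiation worsens it and some donors cause drastic losses, so I could lose one cord unit's group. T-cell depletion addresses later graft-versus-host disease and is no safeguard here. A short cytokine-free rest can prevent the reaction without reducing engraftment, so my calendar will run as follows.

1. I will grow surplus cells in case numbers fall, using first-cycle cultures because thawed, re-expanded cells engraft less well.
2. On day 10, I will weigh the mice and give 0.9 Gy, confirming that dose on our irradiator. Even 1.5 Gy, which NSG-IL-15 mice tolerate, is too harsh for this strain.
3. On day 12, I will wash every unit's cells and reseed them with no cytokines at all, including IL-15. One aliquot will stay in cytokines for comparison.
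4. On day 14, I will recount viable cells and stain them beside that aliquot. CD69 should fall, while CD16, NKp46, NKG2D and CD38 should persist.
5. I will weigh the mice at injection and daily afterwards, looking hardest at the first two days.
6. I will count human CD45-positive, CD56-positive cells in blood weekly, expecting a peak at days 7–14 and persistence for about four weeks.

The evidence is thin, results vary between labs, and I cannot assume cord cells behave like adult cells. I will therefore pilot each unit beside irradiation-only controls, looking for stable weight and undetectable plasma human interferon-gamma. If the cells still cause weight loss, I will lengthen the rest towards four days, provided viability holds.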